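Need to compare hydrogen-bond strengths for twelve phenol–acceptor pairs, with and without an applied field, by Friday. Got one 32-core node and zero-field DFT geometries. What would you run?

I'd run ωB97X-D/def2-TZVPD counterpoise single points on your existing geometries, which should take about a day or less for small acceptors.

- Use zero field and ±0.002 and ±0.004 atomic units (0.004 is about 0.21 V/Å), unless you have a target field.
- Align every hydrogen bond along z, donor to acceptor, and disable symmetry and reorientation.
- Calculate both monomers in the same field and orientation as the complex.
- Test one pair for timing and field sign, then run four eight-core jobs at once.

Report these as fixed-geometry interaction energies, treating gaps below about 2 kJ/mol as ties. If time is tight, use def2-TZVP and one nonzero field. With time left, check close rankings with DLPNO-CCSD(T), or reoptimize the most responsive pairs in the field with their orientation constrained.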